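An electrophysiologist would expect the calcium signal lost under a channel blocker to equal that channel's contribution. But some blockers also shrink the voltage spike that opens other channels, probably exaggerating their target's share. A drug's effect includes everything it changes on the way to the measurement.

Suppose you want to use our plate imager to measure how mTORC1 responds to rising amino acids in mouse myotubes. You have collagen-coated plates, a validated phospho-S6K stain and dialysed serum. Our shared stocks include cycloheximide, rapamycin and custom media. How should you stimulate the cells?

One tempting option works indirectly, by halting a process on which much else depends. Cycloheximide spares amino acids by stopping translation, but also stops the replacement of unstable regulators. Their loss, like the shrunken spike, could push the signal in the expected direction and inflate your estimate.

In human cells, the drug rapidly depletes NPRL2, a subunit of the mTORC1 inhibitor GATOR1. The half-life, about 15 minutes, comes from tagged, overexpressed protein, so in myotubes this remains a suspicion.

Unlike the electrophysiologist, you can simply omit the blocker. We recommend starting with 50 minutes of amino acid starvation and 10 minutes of add-back, keeping serum and glucose constant. If you need cycloheximide, measure NPRL2 at 0, 5, 10, 15 and 30 minutes before attributing any activation to nutrients.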